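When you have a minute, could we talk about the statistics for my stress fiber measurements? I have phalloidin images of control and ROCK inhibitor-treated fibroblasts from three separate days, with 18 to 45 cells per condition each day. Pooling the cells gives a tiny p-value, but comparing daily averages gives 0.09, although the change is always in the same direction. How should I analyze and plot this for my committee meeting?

Use the three days as your replicates and run a paired t-test on the daily means, on log values if the effect is proportional. Cells from one day share culture and staining conditions, so pooling them exaggerates your certainty.

If your 0.09 came from an unpaired test, pairing may lower it by removing day-to-day variation. If it was already paired, you have a consistent but imprecisely measured effect, which is common with three experiments. A mixed model with random effects for day and day by treatment handles unequal cell counts, but will probably agree. Skip the Wilcoxon test, which cannot give a two-sided p below 0.25 with three pairs.

For the slide, make a SuperPlot:

- Show individual cells as small, faint dots colored by day.
- Overlay the daily means as large symbols, joining each control to its treated partner.
- Give the mean difference or fold change, its 95% confidence interval and the exact p-value.
- State that n = 3 experiments, with 18 to 45 cells per condition in each.

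If the claim is central, plan two or three more days, fixing that number beforehand and reporting that you extended the experiment. About 25 cells per condition should do, since extra days help more than extra cells. Bring representative images with identical display settings, too.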